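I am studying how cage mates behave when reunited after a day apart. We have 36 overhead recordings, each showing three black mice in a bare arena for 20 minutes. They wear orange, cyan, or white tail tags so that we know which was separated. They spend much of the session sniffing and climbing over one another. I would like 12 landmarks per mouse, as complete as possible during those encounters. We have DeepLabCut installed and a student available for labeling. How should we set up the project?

Pose data arise from a network scoring where each named landmark is likely to be in a frame. Multi-animal DeepLabCut must then assemble the detections into mice and link them over time. When bodies overlap, it drops points and swaps identities, and extra labeling barely helps. Single-animal mode returns every named point in every frame. Because your tags distinguish the mice, you can put identity into those names, which can recover more correct points during contact.

1. Create a single-animal project with `multianimal=False`, even though there are three mice.
2. Define one body part for every combination of mouse and landmark, such as `orange_nose`, `cyan_nose`, and `white_nose`. You need 3 × 12 = 36 parts. Draw skeleton links only within each mouse.
3. Label all three mice in each training frame according to their tags, including plenty of sniffing and climbing.
4. Hand-label crowded and uncrowded scenes from recordings kept out of training. Choose a distance tolerance that suits your analysis. A prediction is correct only if it has the right mouse and landmark and falls within that distance.
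5. Train, then calculate target match, which is correct points divided by all hand-labeled points. Also calculate prediction match, which is correct points divided by predicted points. Make decisions by target match, since prediction match ignores missing points.
6. Add about 200 frames per round until held-out accuracy levels off. Budget for several hundred or more.
7. Count misplaced points, wrong body parts, and wrong identities separately, because this setup can increase the first two. Flag sudden jumps and implausible body lengths.
8. Delete intervals when a mouse is absent, such as before its return, because it will still receive coordinates.

Expect little benefit while the mice are apart. The evidence is limited and concerns DeepLabCut 2.2.3, so confirm the advantage by training a multi-animal model on the same annotations and scoring the same held-out scenes.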